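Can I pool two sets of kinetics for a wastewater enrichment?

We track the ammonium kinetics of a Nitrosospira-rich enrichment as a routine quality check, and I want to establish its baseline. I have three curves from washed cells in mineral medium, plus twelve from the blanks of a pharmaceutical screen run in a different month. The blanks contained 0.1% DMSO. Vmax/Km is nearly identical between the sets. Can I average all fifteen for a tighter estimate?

Keep them apart for now. In ammonia-oxidizing bacteria, that much DMSO can pull apparent Km and Vmax down together by around 10% to a third, even when growth is unaffected. Their quotient then hardly changes, so your agreement proves little, and pooling could give you a precise but low baseline.

Nitrosospira multiformis seems more susceptible than Nitrosomonas europaea. However, labs disagree, and an enrichment may behave differently from either pure culture, so check yours directly.

Grow about four independent batches, wash them, and give half of each 0.1% DMSO and the other half medium alone. Measure saturating substrate curves simultaneously at matched pH and temperature, then fit each separately. For Km and then Vmax, calculate ln(with DMSO/without) for every batch. The 95% interval for the ratio is exp(mean ± t × SD/√n).

Pool only if both intervals sit inside limits chosen beforehand, such as 0.90 to 1.10. A nonsignificant difference does not meet that standard. Otherwise, build the baseline from solvent-free curves and mark the twelve blanks as solvent-specific.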